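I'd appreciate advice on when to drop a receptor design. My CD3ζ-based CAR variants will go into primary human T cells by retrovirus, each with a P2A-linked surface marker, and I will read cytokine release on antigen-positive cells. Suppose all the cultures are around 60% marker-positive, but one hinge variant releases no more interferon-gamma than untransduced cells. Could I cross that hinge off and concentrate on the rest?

Keep it for now, because those cells might contain very little receptor. This happens with one peptide-binder CAR in retrovirally transduced human T cells. Its CD8-hinge version, linked to P2A-CD34, gives plenty of marker-positive cells but little CAR and no significant interferon-gamma response. Without the cassette, the same receptor is expressed and works. The CD28-hinge version works even with the cassette, so your responsive variants cannot speak for the silent one.

That is a single construct, and the rate with other binders or markers isn't established. To find out about yours, blot the very constructs you intend to assay. Lyse five million cells per culture at similar marker-positive fractions, include an untransduced sample, and load equal protein. Use anti-CD3ζ at 0.2 µg/mL and confirm loading with GAPDH. Look for the CAR above endogenous CD3ζ.

Similar CAR bands justify normalizing on the marker. A faint or absent band means the marker has misreported that variant's expression. In that event, remove the cassette from the variant and its comparators, and let that comparison decide which hinge goes.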